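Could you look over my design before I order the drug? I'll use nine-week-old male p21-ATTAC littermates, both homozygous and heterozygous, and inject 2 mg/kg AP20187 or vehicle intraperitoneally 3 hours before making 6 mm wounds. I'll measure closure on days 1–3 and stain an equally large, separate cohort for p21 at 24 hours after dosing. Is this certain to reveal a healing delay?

No. Results differ between labs, so this run is your check, and it is the right design. Expect an early delay in homozygotes and no significant one in heterozygotes, a contrast that could reflect insufficient transgene or chance in small groups. Compare the drug effects directly, and count dermal cells separately from epidermal ones. If neither genotype loses cells, examine group size, drug, dose, delivery and assay. Keep heterozygotes if both show clear, similar dermal depletion, and move to homozygotes if theirs is clearly greater.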